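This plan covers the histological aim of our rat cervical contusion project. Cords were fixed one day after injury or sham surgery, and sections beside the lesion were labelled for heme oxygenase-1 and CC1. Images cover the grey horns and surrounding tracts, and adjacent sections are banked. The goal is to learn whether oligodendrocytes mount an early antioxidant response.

Grey matter cells will count as oligodendrocytes only when nuclear SOX10 accompanies CC1. In mice, contusion can make nearby neurons CC1-positive within a day, while sham grey matter and injured white matter still label reliably. An induced signal could thus be neuronal. This is unestablished in rats, so we will compare CC1 and NeuN overlap between groups, also inspecting morphology because injury can weaken NeuN. Heme oxygenase-1 will be scored per rat in confirmed oligodendrocytes and neurons, with white matter analysed separately. Unconfirmed grey matter cells will be reported as unresolved and possibly neuronal.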